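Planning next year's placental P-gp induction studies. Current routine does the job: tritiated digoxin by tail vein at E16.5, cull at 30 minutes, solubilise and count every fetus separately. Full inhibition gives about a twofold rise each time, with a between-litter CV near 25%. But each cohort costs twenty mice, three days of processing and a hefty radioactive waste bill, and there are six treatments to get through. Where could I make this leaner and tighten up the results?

I'd screen the six treatments by placental protein first, then run transport on only the best two, with pooled fetuses. Your assay has less room to show induction than inhibition. If full blockade doubles exposure, a simple model predicts that doubling P-gp activity lowers it by only a third. At your CV, that takes about seven litters per group for 80% power, and a 50% induction takes about twenty.

1. Screen with three or four dams per treatment. Measure P-gp by targeted proteomics or quantitative western blot, and advance treatments approaching twofold induction. Abcb1a and Abcb1b mRNA is useful support but doesn't reliably predict function.

2. Pool four fetuses per litter, taken from set positions in both horns, then homogenise and count duplicate aliquots. The litter is the experimental unit, so little precision is lost. You can confirm this now by resampling your existing counts.

3. Normalise to each dam's terminal plasma, if you don't already, because inducers can also change maternal clearance. Keep mating windows short and record fetal and placental weights, since treatments such as dexamethasone restrict growth.

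4. Share concurrent vehicle controls wherever route and schedule allow, with every group represented on each dosing day. Reserve inhibitor arms for confirming hits, where blockade should abolish the treatment difference.

5. Move to an unlabelled probe by LC-MS/MS if you have access. It removes the radioactive waste and measures parent drug alone. Check sensitivity in fetal homogenate and bridge with one vehicle versus inhibitor cohort. Otherwise, pooling and minivials will cut scintillant waste substantially.

Pilot paclitaxel in that bridging cohort, especially if you expect modest induction. Digoxin understates changes in mouse placental P-gp, probably because it slips past the pump through gap junctions between the two syncytial layers. Fetal exposure to bulky, lipophilic paclitaxel depends more heavily on P-gp, so doubling activity could come close to halving it. At the same CV, you would need roughly half as many litters. Its fetal levels are low and it is highly protein bound, so measure maternal and fetal unbound fractions in each group.

If a treatment might act through trafficking rather than abundance, send it straight to the transport assay. Freeze spare placentas from every transport litter, so you can relate protein to function without another cohort.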